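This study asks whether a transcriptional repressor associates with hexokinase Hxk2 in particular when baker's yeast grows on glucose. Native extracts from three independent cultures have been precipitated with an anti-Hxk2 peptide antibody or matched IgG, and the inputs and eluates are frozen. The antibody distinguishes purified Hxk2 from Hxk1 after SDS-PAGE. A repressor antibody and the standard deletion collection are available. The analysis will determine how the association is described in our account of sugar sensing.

The conventional analysis would assign the repressor to Hxk2 whenever its signal exceeds IgG, but that rule also accepts repressor carried down by Hxk1. Discrimination after SDS-PAGE does not guarantee discrimination between folded enzymes.

We will therefore compare the immunizing region between the paralogs and obtain selective detection for Hxk1. Every input, IgG and IP sample will be probed for the repressor and both hexokinases on duplicate membranes. Hxk1 will be included even when undetectable in extract, because precipitation concentrates it.

The primary test will be an identical pulldown from an hxk2 deletion strain, which separates direct Hxk1 capture from mixed oligomers. Loss of Hxk1 and repressor from that precipitate, with both retained in the input, will be scored as Hxk2-dependent recovery. Persistence of both above IgG will be scored as unresolved and followed by separate pulldowns of comparably expressed tagged paralogs.

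Deleting HXK2 raises Hxk1 on glucose, so we will compare inputs and will not use the deletion signal to estimate wild-type cross-capture. Neither outcome will be described as direct binding.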